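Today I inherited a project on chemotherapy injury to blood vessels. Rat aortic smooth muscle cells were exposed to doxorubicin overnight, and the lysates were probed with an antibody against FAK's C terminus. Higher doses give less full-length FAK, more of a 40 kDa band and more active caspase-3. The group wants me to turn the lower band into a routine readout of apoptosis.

I first need to know whether that band comes from FAK protein at all. DNA damage can induce FRNK, a separately transcribed protein sharing FAK's C terminus, while FAK disappears independently. That would give this same blot, even with caspases active. I will disrupt an upstream FAK exon, sparing FRNK's transcription unit, confirm that full-length FAK is gone, and repeat the doxorubicin treatment beside control cells. If the band still rises, it cannot be a FAK fragment, and our assay could be scoring new synthesis as apoptosis. Assay development and site mapping can wait.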